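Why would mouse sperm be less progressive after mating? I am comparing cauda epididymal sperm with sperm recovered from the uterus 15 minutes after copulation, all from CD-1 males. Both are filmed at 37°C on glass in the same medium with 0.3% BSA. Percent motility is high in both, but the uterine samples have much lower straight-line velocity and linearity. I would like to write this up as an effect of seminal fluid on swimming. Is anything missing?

Replay your videos and look for stationary heads with beating tails. BSA usually keeps epididymal sperm off glass, but something like three in four freshly ejaculated sperm can stick, probably because gland secretions alter their surface. Your software may call them motile while recording almost no progress. The exact proportion rests on limited evidence, so count your own.

Deleting those tracks could leave an atypical subset. Waiting also fails, because many remain stuck for hours and those released under capacitating conditions can be hyperactivated.

Repeat the comparison on a nonadhesive surface. Try dipping warm slides and coverslips in molten 0.5–1% agarose and drying them to a film. Build chambers about 100 µm deep with the films inward, wet them with 37°C medium and drain.

Crucially, test coated against plain glass with a fresh uterine sample, since cauda sperm barely stick anyway. You want no more than about a tenth attached, even intermittently, and vigorous tails. Then film both sources in validated chambers at a fixed, short delay, compare unattached tracks and give each male's attached fraction.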